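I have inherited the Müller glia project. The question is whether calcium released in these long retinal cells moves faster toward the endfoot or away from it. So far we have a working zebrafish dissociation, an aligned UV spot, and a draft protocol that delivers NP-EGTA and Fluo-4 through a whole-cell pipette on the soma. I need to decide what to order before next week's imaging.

Defined concentrations appeal to me, but that pipette would put an endless supply of chelator midway along my route. It would probably act as a sink, and I could mistake its drag for cell polarity. That matters more than knowing the dose.

I'll order both compounds as AM esters and leave the glia unpatched. After loading and rinsing, I'll flash either end and fit distance against half-rise time, matching batch and amplitude between directions. I am extrapolating from sparse hair cell work, so I'll patch a few separately to see whether the spread slows.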